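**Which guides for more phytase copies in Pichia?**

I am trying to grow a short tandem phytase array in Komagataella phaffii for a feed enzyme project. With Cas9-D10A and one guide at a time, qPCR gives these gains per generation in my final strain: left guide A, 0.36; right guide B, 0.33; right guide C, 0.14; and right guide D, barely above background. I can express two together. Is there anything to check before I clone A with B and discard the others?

**Best answer:** Make A with C your first choice, and save D too. Solo rates do not add predictably when you nick both flanks. Two strong guides can deliver less than their sum, or even fail, while a strong guide with a moderate one can reach around two to three times the sum. Simultaneous breaks at both ends may hinder repair, although that is unproven.

C has about 40 percent of A's rate, which is a sensible starting point. D deserves a trial because almost inactive guides can still boost a strong partner. Helpfully, you measured them where they will act. Repeat that if you move a marker or target.

Run A+C, A+D and A+B beside the singles and a no-guide control, with three cultures each for about three days. Compare (final copies − initial copies) / generations, and choose the biggest value. Dividing by summed solo rates measures synergy, but that ratio can flatter a slow pair.

The supporting evidence is thin and comes from Saccharomyces, so let your own comparison decide.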